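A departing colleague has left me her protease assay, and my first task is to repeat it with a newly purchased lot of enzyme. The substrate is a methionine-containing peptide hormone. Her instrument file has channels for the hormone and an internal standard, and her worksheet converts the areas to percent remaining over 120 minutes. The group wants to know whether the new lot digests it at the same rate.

Her channels leave a gap: hormone that gains oxygen is still undigested, yet disappears from view. That could be approaching half of it by the last sample, making a lot look more active than it is. A buffer blank won't settle this, since oxidation might travel with the enzyme preparation.

I'll rerun both lots, find the oxidized full-length species in full scans, and give each its own channels, at 16 Da per oxygen. At every time point, I'll pool their areas with the native hormone's, divide by the standard, and compare with time zero.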